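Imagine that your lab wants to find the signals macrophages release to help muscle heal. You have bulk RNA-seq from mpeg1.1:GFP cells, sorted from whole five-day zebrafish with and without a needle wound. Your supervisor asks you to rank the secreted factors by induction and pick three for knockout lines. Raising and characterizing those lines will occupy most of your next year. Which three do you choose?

Before you rank anything, ask who made the RNA. Even this early in development, *mpeg1.1* is active in NK-like cells, dendritic-like cells, neutrophils and metaphocytes. They are truly green, and careful autofluorescence gating sends them straight into your tube. Your top factor might have risen simply because wounded fish contributed more neutrophils. You would spend a year studying the wrong cell's signal.

So start with the libraries you have. Do *mpx* and *lyz* rise together? That suggests neutrophils. Try *flt3* with *spock3* for dendritic-like cells, *cldnh* with *epcam* for metaphocytes, and *eomesa* or *gata3* for NK-like cells. Flat markers won't clear a candidate, though, because a steady contaminant can switch on genes too.

Next, get evidence that does not depend on GFP. Sequence single cells from replicate wounded and control pools, identify macrophages by several markers, add up their counts within each pool, and rank again. For a short list, use in situ hybridization alongside *mfap4* and those other markers, since *mfap4* may be shared. Choose your three from the factors induced in identified macrophages.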